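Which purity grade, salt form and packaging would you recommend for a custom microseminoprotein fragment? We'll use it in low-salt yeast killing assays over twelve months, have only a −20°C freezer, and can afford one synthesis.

I'd order at least 95% purity as the acetate salt, lyophilised in small vials. Residual TFA can confound killing assays, and hydrochloride is a good alternative if cheaper.

1. Ask for 0.5 to 1 mg per vial, sealed under inert gas, and order about 50% extra.
2. Request HPLC, mass spectrometry, net peptide content and residual TFA results. Specify the termini and the oxidation state of any cysteines.
3. Store with desiccant at −20°C, ideally without automatic defrost, and warm vials to room temperature before opening.
4. Dissolve one at a time at about 1 mg/mL in sterile water, freeze in low-bind aliquots and use within a month.

Run a dose-response curve on arrival as your benchmark for later vials, checking that the top dose doesn't shift your buffer's pH. These fragments can lose activity even at −20°C, probably by binding trace calcium. Before discarding a weak vial, see whether premixing with equimolar EDTA restores killing, using an EDTA-only control.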